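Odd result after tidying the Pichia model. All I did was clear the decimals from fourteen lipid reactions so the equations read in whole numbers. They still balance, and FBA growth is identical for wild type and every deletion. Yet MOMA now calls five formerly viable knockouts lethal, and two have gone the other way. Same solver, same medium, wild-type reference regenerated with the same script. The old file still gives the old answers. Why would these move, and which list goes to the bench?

MOMA depends on how reactions are scaled. Multiplying a reaction's coefficients by 100 divides its flux by 100, leaving the chemistry and FBA growth unchanged. But MOMA minimises flux differences, so changing that reaction now costs 100 times less in linear MOMA, or 10,000 times less in quadratic. You reweighted fourteen reactions, which can move predictions either way.

The regenerated reference may also contribute, because FBA has tied optima and parsimonious FBA is itself scale dependent. To separate the two, take the old reference, divide those fourteen fluxes by their multipliers, and use it with the new model. Any calls that revert were due to the reference. Then weight those distance terms by the multiplier (squared for quadratic), which should restore the rest. If it doesn't, check for rounded coefficients, unscaled bounds or tied linear solutions.

Neither list settles those seven, since both scalings are arbitrary. Rerun using metabolite turnover (MiMBl), where the multipliers cancel:

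1. Split reversible reactions into nonnegative fluxes. Each internal metabolite's turnover is coefficient times flux, summed over its producing reactions.
2. Minimise the summed absolute turnover changes from wild type under the usual knockout constraints, and read the biomass flux. Check for simultaneous forward and backward flux, which fakes turnover.
3. Confirm that both files agree, using one reference with fluxes and bounds rescaled to match.

Send that list, marking calls that change with alternative references or tied solutions as uncertain. Consistent predictions can still be wrong, so prioritise calls shared with both MOMA runs, and check whether the seven merely straddle your growth cutoff. If any matters to the project, test it directly alongside a known viable deletion.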